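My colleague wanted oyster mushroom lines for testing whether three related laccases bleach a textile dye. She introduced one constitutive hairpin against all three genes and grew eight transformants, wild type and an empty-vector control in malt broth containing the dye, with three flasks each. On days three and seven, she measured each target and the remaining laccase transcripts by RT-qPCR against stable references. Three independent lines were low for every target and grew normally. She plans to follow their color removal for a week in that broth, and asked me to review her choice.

Check first that the screen used the conditions in which the phenotype will be scored. Hers did, since both the RNA and the color readings come from malt broth with dye during the first week. Her choice stands.

A culture screen becomes unreliable when the lines are destined for somewhere else, such as a living host. Genes silenced in a flask can escape there, or rise above wild type, even with a constitutive hairpin. She would then have to measure every target in colonized tissue before choosing. This experiment involves no such move, so a second screen is unnecessary.

She can report each gene in the usual way. ΔCq is target Cq minus mean reference Cq, and ΔΔCq is that value minus the wild-type ΔCq for the same day. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).

She should go ahead with all three lines and both controls, recheck transcripts during the bleaching run, and assay total laccase activity. Any effect on color should appear across the independent lines.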